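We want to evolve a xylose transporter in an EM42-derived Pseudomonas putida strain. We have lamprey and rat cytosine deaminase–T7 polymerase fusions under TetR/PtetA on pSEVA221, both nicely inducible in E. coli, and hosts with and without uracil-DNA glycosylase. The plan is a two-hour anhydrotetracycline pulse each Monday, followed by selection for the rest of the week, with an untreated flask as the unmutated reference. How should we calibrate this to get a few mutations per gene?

Best answer: Your fusion will probably be expressed all week, including in the reference flask. With this cassette, backbone and lineage, expect about onefold induction, because expression can be nearly maximal without inducer. The cause is unknown and the finding has no known independent retest. Other labs have inducible Tet designs, some with the same name, so check yours first.

1. Clone GFP into your exact cassette and backbone.

2. In both E. coli and P. putida, run cytometry with zero and 0.5 µM anhydrotetracycline at zero, one and two hours. Include empty-vector cells to establish true background.

3. Calculate (induced − empty)/(uninduced − empty) from the medians. Bright, superimposed peaks with a ratio near one mean constitutive expression. Titrate only if they separate.

4. If pulses are essential and the switch fails, change or retune the regulator. Otherwise, evolve continuously, count exposure from plasmid entry and use a reference lacking the fusion. Test any additional switch by its functional output too.

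5. Set the mutation load through enzyme and repair. Per clone selected for loss of function, expect roughly one mutation from lamprey deaminase with glycosylase intact, a few dozen without glycosylase, and about one from rat deaminase without it. These are not population averages. Expressing the inhibitor UGI mimics the deletion.

6. Calibrate on pyrF flanked by a T7 promoter and terminator. Divide dilution-corrected colony counts on uracil plus 5-fluoroorotic acid by those on uracil alone. Include polymerase-only controls in each repair background, because polymerase itself raises resistance severalfold when glycosylase is missing. Use rifampicin resistance as a rough off-target check.

7. Sequence the target and beyond the terminator. Without glycosylase, expect most changes on the non-template strand, whereas intact repair reverses the lamprey fusion's preference. One terminator only roughly halves that fusion's downstream mutation density in repair-deficient cells. Tandem terminators or a dCas9 roadblock may help, but validate them in your strain.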